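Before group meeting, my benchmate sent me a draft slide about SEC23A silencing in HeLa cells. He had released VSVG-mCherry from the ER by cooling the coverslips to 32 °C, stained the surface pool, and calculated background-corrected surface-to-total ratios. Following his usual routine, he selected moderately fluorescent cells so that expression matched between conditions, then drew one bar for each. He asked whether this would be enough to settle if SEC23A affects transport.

His selection removed the cells most likely to show a defect. Moderate expressers probably get by on SEC23B, whereas heavy cargo loads expose the missing capacity. He should restore all healthy, unsaturated bright cells and define low, medium and high classes, starting with the control's brightest fifth as high. Both conditions need identical boundaries within each replicate. The slide should show inhibition for each class, calculated as 100 × (1 − knockdown median / control median), with high expressers designated beforehand as the main test. Averaging the classes afterward would obscure the effect again.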